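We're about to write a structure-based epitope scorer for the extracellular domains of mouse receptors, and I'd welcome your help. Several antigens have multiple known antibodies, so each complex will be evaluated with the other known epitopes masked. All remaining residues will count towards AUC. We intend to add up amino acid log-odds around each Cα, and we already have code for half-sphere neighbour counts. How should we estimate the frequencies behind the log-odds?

One might fear that real epitopes will be scored as false positives, but your masking handles that as far as current knowledge allows. The subtler issue is that you have two features that seem to overlap, which invites you to purge one of whatever the other measures. Overlapping features aren't necessarily interchangeable, and any information unique to the purged part is then gone.

Since your neighbour counts measure burial, you might estimate frequencies from exposed residues only. Yet summed log-odds get much of their strength from how surface composition differs from core composition, and your AUC includes the core. Geometric exposure turns out to be an incomplete substitute, probably because the sum captures the character of a whole region. You would have a tidier model that ranked residues less well.

Estimate the background from all non-epitope residues, however deeply buried. Take epitope frequencies from residues within 4 Å of the antibody, down-weight redundant sequences, and add pseudocounts before taking the log ratio. Do this inside training folds split by homology, and try a distance-weighted sum reaching about 22 Å. Next, negate your count for the half-sphere facing the side chain, and tune α in (1 − α) × sum + α × exposure. Expect that to add only about 0.01 in AUC, with the unfiltered table doing most of the work.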